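**When the product is a whole-egg lysate**

When you inject fish eggs to make protein for a lysate assay, the best site for expression in the embryo may not give the best yield. In Cab medaka, an ef1αA-driven Ds plasmid with Ac transposase mRNA gives about 3.5 times as much luciferase activity per unit of total protein in one-day fluorescent eggs when injected into the yolk rather than the cytoplasm. Following the usual medaka practice of cytoplasmic injection forfeits that gain.

The gain depends on the promoter. The ef1αA and β-actin plasmids perform alike in the cytoplasm, but ef1αA gives about five times the activity of β-actin in the yolk. Comparing promoters only in the cytoplasm therefore hides the difference.

**Why the yolk pays off**

After yolk injection, fluorescence lies mainly in the yolk, so the extra activity probably comes from protein outside the embryo proper, which a whole-egg lysate captures. One possible explanation for the promoter difference is that ef1αA is especially active in the yolk syncytial layer. Another is that the plasmids differ in how well they persist in yolk.

**Injecting the yolk and checking the yield**

Prepare a mixture with final concentrations of 10 ng/µL ef1αA Ds plasmid and 100 ng/µL Ac mRNA, and inject 2–4 nL into the yolk at the one-cell stage. Incubate at 28°C and lyse fluorescent eggs whole, one day after fertilization. Expect about 70% to survive to harvest, against about 80% after cytoplasmic injection.

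To check the gain for your protein, split a clutch and inject equal volumes of the same mixture into yolk or cytoplasm, leaving some eggs uninjected to measure background. Compare lysate activity above background per injected egg, so that deaths count against the yield, and repeat on a few clutches. Do not rank conditions by the percentage of fluorescent eggs, because most survivors fluoresce even where yield is low.

**Beyond luciferase in Cab medaka**

Yolk injection can also produce active medaka 5′-nucleotidases fused to luciferase-EGFP, but the size of the gain applies to luciferase-EGFP alone. Don't assume that it carries over to other proteins, promoters, strains or species, or to plasmid without Ac mRNA.

**When the cytoplasm is still right**

Keep cytoplasmic injection for expression in the embryo's own cells, where it gives the stronger signal. Keep it for the β-actin plasmid too, since activity is at least as high and more eggs survive.

For one-day medaka lysates, start with the ef1αA mixture in the yolk, and stay with it if it beats the cytoplasm in activity per injected egg.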